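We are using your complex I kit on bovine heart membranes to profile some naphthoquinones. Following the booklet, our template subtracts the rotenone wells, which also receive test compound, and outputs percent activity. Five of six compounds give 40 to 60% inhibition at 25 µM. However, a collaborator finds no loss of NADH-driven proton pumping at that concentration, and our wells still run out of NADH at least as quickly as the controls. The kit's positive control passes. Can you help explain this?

The likeliest explanation is that your naphthoquinones accept electrons from NADH by a rotenone-insensitive route, and the subtraction reports this as inhibition. Many are reduced at complex I's flavin site, then reoxidized by oxygen. That fits both the rapid NADH consumption and the preserved pumping, and the positive control wouldn't reveal it.

Look first at the raw slopes. If the rotenone wells speed up with compound while total rates hold or rise, you have this bypass. A purely additive background would cancel, but the difference shrinks if the routes compete or if NADH runs low during the fitted window. Refit using only the earliest linear portion. If inhibition disappears, depletion was responsible, and two to four times less membrane should fix it.

Next, run 1 to 25 µM compound with and without rotenone, omitting the kit's ubiquinone. Compound-dependent NADH oxidation that survives rotenone confirms the bypass. Include membrane-free wells for direct chemistry and NADH-free wells for compound absorbance. Cyanide-insensitive oxygen consumption, or peroxide production, would confirm redox cycling, though quinones can interfere with Amplex Red.

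For now, report total and rotenone-insensitive rates separately, and don't call these five inhibitors. If the background remains dominant, the kit's subtraction isn't suitable for them, and your collaborator's pumping assay, run as a dose response with a rotenone control, is the better test.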